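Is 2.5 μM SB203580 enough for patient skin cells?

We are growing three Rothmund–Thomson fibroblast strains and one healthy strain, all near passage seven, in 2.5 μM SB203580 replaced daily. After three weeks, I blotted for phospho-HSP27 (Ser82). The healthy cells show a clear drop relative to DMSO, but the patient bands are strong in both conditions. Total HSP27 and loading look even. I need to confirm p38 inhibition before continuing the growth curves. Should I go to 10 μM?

The signal persists only in your Rothmund–Thomson strains, and those are cells in which phospho-HSP27 can remain high while p38 is blocked. Ser82 is open to other kinases, so the response of your healthy strain does not validate the marker in the others. Stay at 2.5 μM and examine MK2, the direct substrate of p38.

1. Harvest DMSO and treated cultures of all four strains on your normal dosing schedule, while they are young and cycling. Senescence can move p38 activation up or down.
2. Run each pair in adjacent lanes, long enough to separate close bands at 45–50 kDa. Pick a loading control well outside that region, which means avoiding actin and tubulin.
3. Probe for total MK2. This blot takes priority if lysate is short.
4. Find the doublet in each DMSO lane. The upper band is phosphorylated, activated MK2. If there is no doublet, that pair is inconclusive.
5. As precautions, mark the shifted position with cells given 30 μM anisomycin for 45 minutes, and treat an aliquot of lysate with phosphatase. A phosphorylated band will collapse, whereas an isoform will not.
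6. Score inhibition as successful if the drug removes the upper band while the lower remains. You may report upper/(upper + lower) intensity, although no cutoff has been validated.
7. If material allows, probe the same lysates for phosphorylated and total HSP27. Use that marker in future only where it follows MK2.

If the shift is gone, continue your growth curves. The remaining HSP27 phosphorylation is probably independent of MK2, and chasing it with more drug invites off-target effects. If the shift is still there, check your stock and dosing. Don't use phospho-p38 as a tiebreaker, because the drug blocks catalysis and that band can increase.

The evidence for this pattern is sparse and qualitative. Its mechanism is unknown, so I would not attribute it to RECQL4 deficiency in your write-up.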